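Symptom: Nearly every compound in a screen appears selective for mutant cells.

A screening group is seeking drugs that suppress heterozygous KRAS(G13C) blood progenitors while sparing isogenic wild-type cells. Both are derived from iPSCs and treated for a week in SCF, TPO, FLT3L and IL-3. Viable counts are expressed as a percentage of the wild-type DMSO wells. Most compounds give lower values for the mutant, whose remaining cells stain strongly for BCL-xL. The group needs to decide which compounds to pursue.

An endpoint count reflects growth in the medium as well as the drug's effect, and the medium can determine which genotype grows better. KRAS(G13C) progenitors can cycle more and die less than wild type in SCF plus FLT3L, yet produce fewer cells with IL-3. Against a wild-type reference, even an inactive compound then looks selective.

1. Inspect the vehicle wells first. Calculate cells as viable events × beads added / bead events. Lower mutant counts here reveal a disadvantage unrelated to the compounds.
2. Divide every treated count by the vehicle count for the same genotype and medium. Pursue compounds that reproducibly lower this fraction more in mutants. This is the most important correction.
3. Test the medium. Sort lineage-negative CD34+CD43+ cells and plate equal numbers, since mutants generate progenitors less efficiently. Culture them for seven days without serum in single cytokines, SCF plus FLT3L with and without IL-3, and the screening cocktail. See whether IL-3 takes the mutant-to-wild-type ratio below one.
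4. Account for the counts by measuring EdU incorporation and death separately in lean and rich conditions. Retain dying cells in the Annexin V/7-AAD and sub-G1 analyses.
5. Compare expression after culture and within each donor, because freshly sorted genotypes look alike and donor differences dominate. Strong BCL-xL staining characterizes survivors and can occur in a population that is losing.
6. Choose the medium for the follow-up. Lean medium exposes the mutant advantage, but poor viability may make screening too noisy. Rich medium is usable when each genotype has its own vehicle control.

Support for this pattern is limited to one allele and very few donors, and findings elsewhere are mixed. Establish its direction and size across your own independent differentiations, and retest before applying it to primary cells.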